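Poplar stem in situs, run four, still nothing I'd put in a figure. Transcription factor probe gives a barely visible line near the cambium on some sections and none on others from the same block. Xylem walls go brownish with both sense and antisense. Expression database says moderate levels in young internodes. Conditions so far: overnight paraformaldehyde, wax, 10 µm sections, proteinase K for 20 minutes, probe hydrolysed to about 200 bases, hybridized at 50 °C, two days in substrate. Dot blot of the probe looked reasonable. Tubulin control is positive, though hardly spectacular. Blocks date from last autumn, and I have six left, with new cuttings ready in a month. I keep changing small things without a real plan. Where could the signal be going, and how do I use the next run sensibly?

The mediocre tubulin suggests poor probe access or degraded RNA, leaving a scarcer transcript borderline. Your cambial line may be real, while the brown xylem is ordinary lignified wall background.

Use one block to compare proteinase K at a third, one and three times your current concentration, with tubulin, antisense and sense on freshly cut neighbouring sections. Add 10% high molecular weight polyvinyl alcohol to all the substrate to strengthen the colour, and change nothing else.

If tubulin becomes strong, keep that digestion. Should your gene remain faint, triple the probe or pool probes from different regions. If tubulin stays weak throughout, suspect fixation, which matters more than block age, and wait for the cuttings. Vacuum-infiltrate 2 to 3 mm pieces with fresh fixative, and freeze matching internodes for qPCR to find the best expressers.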